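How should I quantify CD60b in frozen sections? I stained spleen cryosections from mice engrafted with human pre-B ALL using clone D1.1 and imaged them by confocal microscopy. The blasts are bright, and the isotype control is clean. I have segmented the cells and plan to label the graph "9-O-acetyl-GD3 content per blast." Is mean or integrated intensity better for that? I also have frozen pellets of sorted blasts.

Best answer: Integrated intensity better reflects total staining per cell, but label it "D1.1 reactivity." Neither measure gives ganglioside content. The antibody recognizes a glycan, and your sections contain glycoproteins as well as lipids. An isotype control cannot tell you which carrier was bound.

On Westerns of pre-B ALL, D1.1 lights up numerous proteins, among them one around 100 kDa attributed to sialylated nucleolin and one around 75 kDa. Protein-bound 9-O-acetyl sialic acid can withstand the gel and transfer, so your pellets let you examine this.

First, extract a pellet with 1% Triton X-100, pH 7.4. Stain side-by-side blot strips with D1.1, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc reagent, which binds 9-O-acetyl sialic acid.

Second, pass extract over Cancer antennarius lectin with 50 mM calcium chloride and release the bound material with 200 mM citrate. Compare the starting, unbound and released fractions. Only a few reactive proteins should be captured, and plenty of nucleolin will escape, so don't call every band O-acetylated.

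Third, digest the released fraction with sialidase. You should lose the 100 kDa band and find nucleolin at roughly 75 kDa. D1.1 may still see a doublet there. That could be binding independent of sialic acid or incomplete digestion, since the usual Clostridium perfringens enzyme favors α2,3 linkages and may be hindered by O-acetylation.

Fourth, pull down nucleolin and blot it with D1.1, sending unknown bands for mass spectrometry. This is worth doing because the nucleolin assignment is direct for M-T6004 but indirect for your clone, and the pattern is known mostly from a single line.

Fifth, pretreat matched strips with active 9-O-acetylesterase, inactive enzyme or buffer. If only active enzyme abolishes Fc reagent binding, the protein is O-acetylated. Use another set to learn whether D1.1 needs the modification.

Finally, measure the ganglioside in lipids extracted from another pellet without alkali, using thin-layer immuno-overlay or mass spectrometry. Your images may overstate it, and they cannot tell you by how much.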